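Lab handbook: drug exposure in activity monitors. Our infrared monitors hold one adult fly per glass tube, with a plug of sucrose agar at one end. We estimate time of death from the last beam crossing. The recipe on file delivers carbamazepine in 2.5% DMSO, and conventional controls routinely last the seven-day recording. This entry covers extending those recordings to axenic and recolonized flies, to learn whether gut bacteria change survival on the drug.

A quick run with the recipe on file could blame carbamazepine for deaths caused by its solvent. Axenic (germ-free) adults can die from 2.5% DMSO even where conventional flies do well. Extra tubes without solvent would diagnose the failure, but the week's dose-response data would still be lost.

1. **Reformulate the plugs at no more than 0.25% DMSO.** This step matters most, because the recipe must suit the least tolerant flies.

2. **Make stocks at the final dose divided by the solvent fraction.** At 0.25%, use 25 µL of 400× stock per 10 mL of agar. A 100 µM plug needs a 40 mM stock, which preserves the dose with less solvent.

3. **Confirm that the top stock is fully dissolved before filtering.** Filters remove crystals and so reduce the dose. If solids remain, lower that dose, disperse the drug in the agar, or validate another carrier. Use more DMSO only after testing it in axenic flies.

4. **Record a seven-day axenic pilot on vehicle and plain plugs.** Tolerance may vary with diet and duration. The 0.25% guideline rests on a single strain and is not a proven safe limit.

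5. **Log the sexes separately.** Either sex may succumb to roughly half the chemical concentration that kills the other.

6. **Hold the solvent constant across all doses and microbial groups.** Record conventional flies again at the new level so that the comparison stays fair.

7. **Reserve vehicle and solvent-free channels for each microbial group.** Recolonized flies need their own, since they can fare worse than axenic flies even at 0.25%.

8. **Read the control channels first.** If vehicle flies die sooner than their solvent-free partners, dilute further and record again. Otherwise, calculate drug effects against each group's own vehicle channels before comparing groups, which keeps baseline survival differences from being counted as drug effects.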